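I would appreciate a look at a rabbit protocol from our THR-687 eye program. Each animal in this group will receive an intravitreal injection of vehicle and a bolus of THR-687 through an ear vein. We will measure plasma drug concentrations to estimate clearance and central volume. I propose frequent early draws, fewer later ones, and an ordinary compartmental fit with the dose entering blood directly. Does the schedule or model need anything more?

Your plan suits this group. Extra care is needed when the drug itself goes into the vitreous. By that route, THR-687 peaks in rabbit plasma after half a day to a day, while direct transfer predicts about two hours. Such timing varies between labs and drugs, so an intravitreal drug group would need its own pilot, and a transit compartment if the peak came late.

Here, the eye gets only vehicle. All the drug enters through the vein, so there is no journey from eye to blood to model, and concentrations will be highest just after the bolus.

Take a predose sample, then draw from the opposite ear within the first few minutes. Keep the draws close together during the steep decline, because those points determine central volume, and space them out through the terminal phase. Put the entire dose in the central compartment at time zero, choose the number of systemic compartments from the decline and residuals, and estimate clearance and volume as you proposed.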